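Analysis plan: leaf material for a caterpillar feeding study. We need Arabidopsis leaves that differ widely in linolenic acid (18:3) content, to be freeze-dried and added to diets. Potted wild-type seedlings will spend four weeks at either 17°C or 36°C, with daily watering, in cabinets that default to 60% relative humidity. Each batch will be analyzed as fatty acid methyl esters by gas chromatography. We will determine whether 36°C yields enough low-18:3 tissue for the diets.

The 60% default matters because, at 36°C, that air has a vapor pressure deficit near 2.4 kPa. Even watered seedlings may stall or die, probably because water loss outruns uptake. We will therefore hold the hot cabinet at 80% relative humidity or higher throughout, logged at rosette height, which should permit about a month of leaf production. Because this threshold rests on one laboratory's experience, we will pilot one tray first. Poor yield in drier air will prompt a humid repeat before we reject 36°C as too hot.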